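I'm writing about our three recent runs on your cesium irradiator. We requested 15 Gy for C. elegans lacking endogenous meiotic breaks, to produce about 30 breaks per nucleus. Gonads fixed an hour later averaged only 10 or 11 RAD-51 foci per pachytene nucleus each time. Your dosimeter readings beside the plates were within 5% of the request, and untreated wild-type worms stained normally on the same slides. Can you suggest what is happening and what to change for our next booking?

Most likely nothing failed, given your dosimetry and controls. At one hour, mid-pachytene nuclei gain roughly 0.7 RAD-51 foci per Gy, so 10 or 11 fits 15 Gy. Two breaks per Gy may be an overestimate, or some breaks may be repaired quickly or without RAD-51, so report your counts as foci.

For 30 visible foci, expect roughly 45 Gy. That is an extrapolation, and yields vary between labs, so check with 0, 15, 30, 45 and 60 Gy next booking, scoring mid-pachytene and allowing for merged foci. If position matters, prefer 30 Gy or less, since foci can lose their bias toward chromosome arms by 60 Gy.

To test for a later peak, fix 15 Gy worms at 1, 2, 4 and 6 hours. You could also try rad-54 RNAi, which blocks RAD-51 removal and gives a more cumulative count.

If you only need crossovers restored, 15 Gy should suffice, which six DAPI bodies at diakinesis the next day would confirm.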